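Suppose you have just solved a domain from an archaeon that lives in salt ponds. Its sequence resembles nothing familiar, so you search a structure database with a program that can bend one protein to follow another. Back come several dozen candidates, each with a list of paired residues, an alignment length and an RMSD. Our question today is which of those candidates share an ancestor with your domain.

Most people would trust the RMSD measured after bending. Unfortunately, unrelated proteins also contain similar little pieces, so bending makes them look good too, even if you charge for every bend. Keep the program's residue pairs, then go back to the unbent coordinates. Superpose all the paired alpha carbons with just one rotation and translation, throw none away, and measure RMSD again. Judge that number alongside alignment length, using a boundary learned from known relatives and nonrelatives. Now you are also asking whether the pieces sit in the same overall arrangement.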